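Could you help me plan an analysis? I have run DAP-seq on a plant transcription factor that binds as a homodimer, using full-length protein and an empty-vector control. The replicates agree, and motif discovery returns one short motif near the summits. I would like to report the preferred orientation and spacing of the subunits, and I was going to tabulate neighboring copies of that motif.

Keep that tally for well-separated copies. Where subunits abut, one half-site can lose its resemblance to the motif, so your leading arrangement could go uncounted. Withhold any claim of absence until you have done the following.

First, run high-throughput SELEX with long random inserts and derive complete dimer matrices de novo. Second, compare their hits in your peaks and in shuffled peaks. Third, swap out the informative bases in any divergent half and scan again. Expect a severalfold loss if that half contributes. If all the learned halves resemble your monomer, your tally should suffice.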